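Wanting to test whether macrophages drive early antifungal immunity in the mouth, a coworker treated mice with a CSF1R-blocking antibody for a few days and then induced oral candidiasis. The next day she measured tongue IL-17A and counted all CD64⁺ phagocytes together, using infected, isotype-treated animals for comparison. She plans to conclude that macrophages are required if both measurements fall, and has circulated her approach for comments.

Both measurements could fall with macrophage numbers essentially unchanged. CD64 identifies macrophages in several organs, but tongue Langerin⁺ cells carry high levels of it while expressing the dendritic cell factor Zbtb46. These dendritic cells are what about four days of blockade removes from the infected tongue. Their Langerin⁻ CD11c⁺MHCII⁺ neighbours, largely macrophages and monocyte-derived cells, remain about as numerous as in controls.

She needs to replace the pooled count, repeating the staining if necessary. After a digest containing trypsin to release intraepithelial cells, she should plot Langerin against CD11b within the live CD45⁺CD11c⁺MHCII⁺ gate and obtain a bead-based number for each quadrant. Ly6C and CCR2 will help show whether newly arrived monocytes are covering a deficit in residents. This check matters because the pattern has had little replication and some macrophage loss remains possible.

If only the Langerin⁺ cells drop, reduced IL-17A points first to those dendritic cells, which provide IL-1β, IL-6 and IL-23. She should also acknowledge that blockade might change what the remaining cells do.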